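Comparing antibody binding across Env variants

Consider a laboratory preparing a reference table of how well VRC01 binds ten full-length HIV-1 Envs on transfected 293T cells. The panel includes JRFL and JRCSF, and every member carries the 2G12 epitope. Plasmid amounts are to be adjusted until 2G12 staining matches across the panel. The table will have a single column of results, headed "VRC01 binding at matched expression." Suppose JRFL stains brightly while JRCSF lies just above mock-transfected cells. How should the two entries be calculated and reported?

Both should be reported as measured. Weak VRC01 staining causes trouble when it stands in for another property, such as expression or cleavage. On transfected 293T cells, JRCSF is well expressed and behaves as efficiently cleaved, but it barely stains with VRC01 or b12, even though both neutralize its pseudovirus. A cleavage screen based on the VRC01/F105 ratio could therefore discard it wrongly. Such a screen should retain the Env and judge PGT151 and non-neutralizing binding separately against an independent expression marker.

This table asks only how well VRC01 binds. Expression is matched with an antibody directed outside the CD4 binding site, and nothing is being inferred about cleavage. Faint staining is the very quantity of interest, so the ordinary procedure applies.

1. Transfect the panel in parallel with the adjusted plasmid amounts, and include mock-transfected cells.

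2. Stain portions of each sample with VRC01 and with 2G12, keeping antibody concentrations, incubation times and instrument settings constant across the panel.

3. Gate on live single cells, and record the median fluorescence for each stain.

4. Subtract the mock value obtained with the corresponding antibody.

5. Confirm that 2G12 staining matches in this run, and repeat any transfection in which it does not.

6. Repeat with independent transfections, and report the average VRC01 signal and its spread. Describe a signal that cannot be distinguished from mock as being at background.

The legend should name the cell type, the antibody concentration and the expression marker, so that readers know what was measured. There is no need to add PGT151 or F105, since they would answer a question that the table does not ask. Nor should JRCSF be altered to brighten it, because the entry would then describe a different protein.

Enter JRFL as binding strongly and JRCSF as binding weakly at matched expression, each with its measured value.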